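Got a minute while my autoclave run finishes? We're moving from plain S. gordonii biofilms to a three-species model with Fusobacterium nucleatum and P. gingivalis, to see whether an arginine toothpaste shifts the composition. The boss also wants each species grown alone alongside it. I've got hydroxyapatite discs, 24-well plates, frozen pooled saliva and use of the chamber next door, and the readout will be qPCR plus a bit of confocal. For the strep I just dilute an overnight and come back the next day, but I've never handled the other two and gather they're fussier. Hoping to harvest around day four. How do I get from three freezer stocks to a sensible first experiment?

Stagger the cultures, slowest first, anaerobically at 37°C.

- Streak P. gingivalis on supplemented blood agar nine days ahead, Fusobacterium five and the strep three. Start broths two days ahead for P. gingivalis and overnight for the others.
- Use pre-reduced BHI with yeast extract, cysteine, 5 µg/mL hemin and 1 µg/mL menadione.
- Coat discs in filtered saliva for two hours. Seed together in 1.5 mL, with strep at OD600 0.001 and the others at 0.1, matching these in monocultures.
- Replace half the medium daily and harvest on day four.

Pilot untreated triplicates first. If P. gingivalis is scarce in the mixture, check for acidification and reseed it on day two. If its monoculture gives cloudy wells but bare discs, try 0.01, since heavy seeding can reduce its biofilm on plastic and might here too. Then add two-minute toothpaste slurry dips, with a matched arginine-free control, since detergent alone can shift composition.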